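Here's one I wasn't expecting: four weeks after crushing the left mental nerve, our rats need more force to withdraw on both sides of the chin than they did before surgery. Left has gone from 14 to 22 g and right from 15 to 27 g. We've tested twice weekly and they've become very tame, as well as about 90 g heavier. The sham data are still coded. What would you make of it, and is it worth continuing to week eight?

This looks most like habituation, with some contribution from growth, and yes, I'd continue to week eight. Both sides have risen, and tame, heavier rats often tolerate more force. The injury could also contribute, since the uninjured side's threshold can climb after mental nerve constriction in rats tested while feeding. The reason is unclear, and it may not apply to crush or to testing without food.

Substantial reinnervation is expected by four weeks, so check your first postoperative sessions. An early left-sided jump followed by convergence supports crush and recovery, while a gradual parallel climb supports drift. If the left never lost sensitivity, check the crush and whether you're probing too near the midline.

I wouldn't read the left now being lower than the right as hypersensitivity. A rising right side can create that gap by itself, and 22 versus 27 g is less than a typical filament step. Compare each side with its own baseline and with shams.

The shams will settle most of this. A similar rise in them means time and testing, whereas flat shams would make a bilateral injury effect worth pursuing. Keep them coded, and specify now a group by side by time comparison of log thresholds. If you need an earlier decision, ask an uninvolved colleague to look.

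Keep the tester, schedule and any fasting or food reward unchanged, check your filament calibration, and record how many readings hit the cutoff. If many do, add a pinprick score, since a ceiling could hide a remaining deficit.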